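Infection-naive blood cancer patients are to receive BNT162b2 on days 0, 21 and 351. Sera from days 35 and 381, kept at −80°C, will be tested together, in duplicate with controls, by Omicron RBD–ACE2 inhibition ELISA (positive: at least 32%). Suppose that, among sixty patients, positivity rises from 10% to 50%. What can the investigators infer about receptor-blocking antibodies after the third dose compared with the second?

The earlier sera will have spent about a year longer in the freezer, so it is fair to ask whether they have lost activity. To explain a change from 6 to 30 positive patients, storage would have to push about two dozen samples below the threshold. IgG is stable for years at −80°C, and even a few thaws usually have little effect, so that is very unlikely. Testing both sets together also removes most concern about assay drift.

The sampling intervals differ too, at 14 days after the second dose and 30 days after the third. Some blood cancer patients respond slowly, so day 35 may slightly precede their peak. Both samples are still reasonably near the expected peaks, however, and weak Omicron blocking after two doses followed by broader activity after a booster fits memory B cell maturation. I would not expect the extra 16 days to account for a 40-point difference.

Finally, patients who were infection-naive at entry could acquire antibody through infection or antibody products during the year, or recover B cells after treatment. These would have to affect a large share of the cohort to explain the rise. Clinical records and anti-nucleocapsid results would help identify them, but nothing you describe suggests that they dominate.

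The investigators can infer that Omicron receptor-blocking activity is substantially more common after the third dose than after the second, rising from one patient in ten to one in two, with boosting of a matured response the likeliest explanation. Half the patients still fall below the cutoff, which does not necessarily mean that they have no antibody. The fivefold change describes the proportion positive, and it does not measure antibody concentration or clinical protection.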